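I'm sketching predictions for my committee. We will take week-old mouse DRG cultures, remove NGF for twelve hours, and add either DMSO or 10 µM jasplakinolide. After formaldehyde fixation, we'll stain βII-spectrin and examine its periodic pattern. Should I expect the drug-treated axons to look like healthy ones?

Only in part. You are judging a structure through a label that treatment might remove, and whatever loses its label tends to go unexamined. When the actin regulator Arp2/3 is deleted during development, some brain microglia inexplicably lose much of an identifying marker, so routine sorting risks discarding the most altered cells.

Here the overlooked material would be unstained axon, making the rescue seem complete. Expect DMSO axons to have disordered spectrin with normal coverage. Expect jasplakinolide to keep most regions periodic while leaving some stretches bare, by an unknown mechanism.

Sketch two graphs, one for periodicity and one for the fraction of axon length carrying spectrin. Choose axons using a βIII-tubulin co-stain, and stay at least about 3 mm from the cell bodies, since healthy proximal axons also appear poorly periodic.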